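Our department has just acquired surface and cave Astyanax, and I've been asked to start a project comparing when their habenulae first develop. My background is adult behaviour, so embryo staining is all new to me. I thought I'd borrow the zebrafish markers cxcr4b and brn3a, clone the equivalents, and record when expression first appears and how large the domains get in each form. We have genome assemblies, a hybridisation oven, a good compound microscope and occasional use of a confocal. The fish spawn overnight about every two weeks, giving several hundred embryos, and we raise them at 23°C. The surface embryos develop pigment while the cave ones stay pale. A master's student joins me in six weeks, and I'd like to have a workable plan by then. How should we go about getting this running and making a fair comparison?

Get chromogenic whole-mount in situs working first, using the Thisse zebrafish protocol. Confirm the cxcr4b and brn3a (pou4f1) orthologues, then clone 800 to 1,000 bases nearly identical between forms for DIG probes. They mark progenitors and neurons respectively, with the lateral line primordium and sensory ganglia as internal controls.

Use spawn one for RNA and practice material, spawn two for a pilot every six hours from 24 to 72 hpf, and spawn three to narrow onset to two hours. Time fertilisation by IVF or hourly collection. Fix overnight in 4% PFA, store in methanol, and bleach both forms identically with peroxide. In zebrafish, early paired cxcr4b patches are mainly pineal neurons, which can give a falsely early onset. Astyanax may differ, so outline the pineal with a nuclear stain in the pilot, score only the flanking signal, and check that brn3a follows there.

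The student can then compare three clutches per form, about 15 embryos per timepoint, stained together. Record morphological stage as well as age, and measure each side from coded dorsal photographs relative to brain width, since eye size differs. Save the confocal for the pineal check and cell counts using HCR, also your fallback if cloning stalls.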